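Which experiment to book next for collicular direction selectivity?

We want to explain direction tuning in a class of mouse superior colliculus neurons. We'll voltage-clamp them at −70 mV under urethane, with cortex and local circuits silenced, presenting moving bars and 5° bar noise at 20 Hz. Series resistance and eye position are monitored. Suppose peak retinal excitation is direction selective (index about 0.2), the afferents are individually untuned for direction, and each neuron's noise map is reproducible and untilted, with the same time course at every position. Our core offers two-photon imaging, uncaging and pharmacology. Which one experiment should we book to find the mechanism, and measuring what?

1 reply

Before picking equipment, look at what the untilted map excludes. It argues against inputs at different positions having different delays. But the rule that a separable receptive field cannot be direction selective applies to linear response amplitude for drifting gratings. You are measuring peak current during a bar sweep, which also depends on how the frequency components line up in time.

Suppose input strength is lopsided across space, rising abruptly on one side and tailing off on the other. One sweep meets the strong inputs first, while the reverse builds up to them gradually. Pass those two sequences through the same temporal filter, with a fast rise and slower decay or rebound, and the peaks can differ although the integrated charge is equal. That picture still gives every afferent the same receptive field shape, and have you measured that? You have only their sum, in which a few broad fields and many narrow ones can look alike. Differences in size, orientation or surround would change when each input responds to a sweep, even with identical responses to flashes. Dendritic amplification is a poorer first bet, since NMDA receptors are largely blocked at −70 mV.

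I would book two-photon glutamate imaging to map each afferent's field in space and time. Use narrow bars at several orientations, and regress width, long axis and surround strength and timing on position along the preferred axis. Fields enlarging towards the side where preferred motion exits would be one telling result.

My reason for looking beyond strength is a result from simulation experiments, which I couldn't have worked out here: weight gradients tend to tune weakly, while these spatial gradients can reach roughly your index behind an untilted map. Their prevalence in tissue is unsettled, so check that your fitted inputs predict held-out motion responses.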